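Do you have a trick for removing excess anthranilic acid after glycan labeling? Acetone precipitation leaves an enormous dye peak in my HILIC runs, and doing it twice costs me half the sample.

Switch to HILIC solid phase extraction, which holds the glycans while the free dye washes through. An amide cartridge or microelution plate works well, and polyamide DPA-6S is a common alternative.

For a small cartridge, condition with 1 ml of water, then 2 to 3 ml of 95% acetonitrile. Dilute the cooled labeling reaction to 90 to 95% acetonitrile and load it straight away, skipping the acetone. Let it pass through slowly, wash five or six times with 1 ml of 95% acetonitrile, and elute with two 0.4 ml portions of water. Dry the eluate, dissolve it in a little water, and add acetonitrile to about 70 to 75% just before injection.

Don't spin out any cloudiness before loading, because it can contain your glycans. Rinse the reaction tube with the elution water to recover anything left on the walls. Try a labeled dextran ladder or RNase B glycans first, and keep the washes. If dye persists, add more washes before increasing their water content, since small glycans are lost first.

For a few micrograms of glycoprotein, a wisp of cotton wool in a pipette tip is nearly free. Load in 85% acetonitrile by pipetting repeatedly, wash in the same solvent and elute in 10 to 20 µl of water. A small early dye peak is normal either way.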